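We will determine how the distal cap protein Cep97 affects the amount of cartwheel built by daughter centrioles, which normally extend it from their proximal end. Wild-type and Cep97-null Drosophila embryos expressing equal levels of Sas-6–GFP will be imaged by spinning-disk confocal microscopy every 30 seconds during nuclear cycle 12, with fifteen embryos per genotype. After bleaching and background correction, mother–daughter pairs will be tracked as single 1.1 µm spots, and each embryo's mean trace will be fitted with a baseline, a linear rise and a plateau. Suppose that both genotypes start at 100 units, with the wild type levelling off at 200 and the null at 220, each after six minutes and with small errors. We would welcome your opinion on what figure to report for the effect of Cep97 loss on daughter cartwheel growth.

The straightforward reading is that Cep97 loss increases daughter cartwheel growth by 20%. Each spot contains both centrioles, so the starting 100 units represent the mother and should be subtracted. Wild-type daughters then add 100 units and null daughters add 120. Comparing the plateaus directly would give 10%, which dilutes the effect with the mother's signal.

Could an uncapped distal end admit Sas-6–GFP and account for the extra 20 units? A 1.1 µm spot cannot show where the protein enters. However, cartwheel added at a daughter's distal end would still be cartwheel built by that daughter, so it would alter the mechanism without changing the quantity requested. Only uptake by mothers would inflate the figure. These mothers have lacked Cep97 through earlier cycles, yet they start no brighter than wild-type mothers, and the extra signal stops rising at six minutes, just when normal daughter growth ends. Continued entry into uncapped mothers should instead raise the baseline or keep the trace climbing. To mimic these data, maternal uptake would have to be confined to the daughter's growth period and lost again between cycles, and nothing here suggests that.

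The straightforward reading holds. Report about 20% more Sas-6–GFP incorporated by daughters, with a confidence interval calculated across the fifteen embryos per genotype. The growth period is unchanged at six minutes, while the rate rises from about 16.7 to 20 units per minute.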